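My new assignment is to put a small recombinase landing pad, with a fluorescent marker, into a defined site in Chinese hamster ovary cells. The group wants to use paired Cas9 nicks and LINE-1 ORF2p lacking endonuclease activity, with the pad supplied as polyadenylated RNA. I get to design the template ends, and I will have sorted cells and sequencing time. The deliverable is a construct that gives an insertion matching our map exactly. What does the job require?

Above all, I should build the template with 30 nt primer binding sites at both ends and then read each junction by itself. Marker expression cannot tell me whether the insertion matches the map.

My reason comes from AAVS1 in HEK293T cells. There, prime-editing lengths of 13 nt for first-strand priming and 17 nt for the second strand leave indels in roughly half of first-strand junction reads, even after sorting. The opposite junction is almost clean. With both at 30 nt, the clean share rises to about four fifths and insertion stays around 1% of cells, while 50 nt gives fewer insertions. Accuracy changes with locus, and the benefit is not established in hamster cells, so I need my own numbers.

I will edit several pools independently, record the insertion rate, and sort for the marker. From each pool I will amplify and sequence the two junctions separately. Gel slices and analysis windows must be broad, or I will discard the very alleles I need to count, including deletions of 40–80 bp. My score for each end is reads without an indel divided by all reads for that junction.

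Next I will align the commonest faulty alleles against the whole RNA, keeping separate counts for insertions and deletions. An apparently foreign insertion may be the stretch between the first-strand site and the poly(A) tail, often with added As or a second copy of the site.

Even perfect ends leave the interior unchecked, so I also need long reads across the complete pad.

Should errors persist, I will try other guides first, knowing that this is an unproven fix. Every redesign gets both ends resequenced. There is slight evidence of payload deletions next to the second-strand site at 30 nt, and those reads would show them.

I will hand over the construct when both junctions are clean often enough, and insertions frequent enough, to recover an exact, intact clone.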